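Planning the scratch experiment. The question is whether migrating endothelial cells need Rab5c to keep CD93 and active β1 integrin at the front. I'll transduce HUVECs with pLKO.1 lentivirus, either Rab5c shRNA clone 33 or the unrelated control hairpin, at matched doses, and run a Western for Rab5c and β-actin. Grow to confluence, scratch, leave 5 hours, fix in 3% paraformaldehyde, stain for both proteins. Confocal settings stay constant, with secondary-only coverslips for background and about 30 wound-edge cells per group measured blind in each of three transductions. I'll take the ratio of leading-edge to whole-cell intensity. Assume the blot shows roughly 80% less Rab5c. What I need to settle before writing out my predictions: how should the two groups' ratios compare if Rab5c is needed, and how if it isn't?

Your ratio suits the question, because it measures distribution and largely cancels differences in overall expression or staining. Rab5c acts in early endosomal traffic, so if that route keeps returning CD93 and β1 integrin to the front, losing it should leave more of them in internal compartments or spread over the rest of the surface. Either change lowers the ratio, provided you permeabilise so that the whole-cell signal includes the internal pool.

One risk is that clone 33 silences something else, which neither the control hairpin nor the blot would reveal. To mislead you, that transcript would have to fall enough to shift these proteins away from the edge. That is possible, but less likely than an effect of the intended target, a trafficking regulator you have cut by 80%. It doesn't alter the predictions, though a second hairpin or a resistant Rab5c rescue would secure the attribution of a positive result.

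The other risk is that the remaining 20% of Rab5c is enough to do the job. An 80% reduction is a reasonable test of a strong dependence, so this mainly limits how firmly you can word a negative result. Compensation by Rab5a or Rab5b would simply mean that Rab5c is not individually required.

If Rab5c is needed, predict lower leading-edge to whole-cell ratios for both CD93 and active β1 in the knockdown than in the control, with the control enriched at the front and the knockdown moving towards one, or below it if protein accumulates internally. If it isn't needed, predict similar ratios in the two groups, with front enrichment preserved. Score the proteins separately, since a fall in only one would indicate that only that protein's localisation depends on Rab5c.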